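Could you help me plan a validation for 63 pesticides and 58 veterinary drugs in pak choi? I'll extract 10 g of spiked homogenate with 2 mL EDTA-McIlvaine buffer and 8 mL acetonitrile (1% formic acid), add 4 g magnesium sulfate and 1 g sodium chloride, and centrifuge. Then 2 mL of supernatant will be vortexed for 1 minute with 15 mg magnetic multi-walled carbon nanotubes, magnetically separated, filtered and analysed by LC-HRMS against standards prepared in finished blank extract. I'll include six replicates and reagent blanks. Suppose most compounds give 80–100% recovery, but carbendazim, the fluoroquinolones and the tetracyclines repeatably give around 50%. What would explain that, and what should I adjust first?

Your analytes first partition between 8 mL of acetonitrile and roughly 11 mL of water. The magnesium sulfate supplies 33 mmol of magnesium against about 0.2 mmol of EDTA, assuming 0.1 M buffer, so tetracyclines and fluoroquinolones can chelate it and remain in the aqueous layer. That loss could be substantial, but it explains carbendazim poorly, since that usually extracts reasonably well despite some protonation.

Next, the extract meets 7.5 mg/mL of nanotubes. All three groups have flat, conjugated ring systems that adsorb on graphitic carbon, so they can leave with the magnet. This fits the whole pattern. Ion suppression fits poorly because your matrix-matched standards compensate for it, whereas they experience neither extraction nor cleanup losses.

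Nanotube adsorption is the likeliest shared cause, so adjust the sorbent first. Compare 0, 5, 10 and 15 mg, spiking blanks before extraction, before cleanup and after filtration, and use the lowest dose giving acceptable cleanup. I expect carbendazim to recover, but the antibiotics may improve only partly. If they remain low without sorbent, and only when spiked before extraction, replace magnesium sulfate with sodium sulfate. Settle both steps before running the full validation.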